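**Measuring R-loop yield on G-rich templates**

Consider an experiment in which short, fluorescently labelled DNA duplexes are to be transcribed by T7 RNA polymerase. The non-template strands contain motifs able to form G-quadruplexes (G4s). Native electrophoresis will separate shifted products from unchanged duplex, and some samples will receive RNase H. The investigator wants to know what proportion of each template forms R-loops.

Although RNase H sensitivity is the customary test for an R-loop, it can be a poor measure of quantity. These templates give two main R-loop bands. Brief digestion at 25 °C removes the slower, hybrid-G4 species, but part of the faster, DNA-G4 species persists, increasingly so with shorter thymine loops. Counting only what disappears thus introduces a sequence-dependent underestimate.

Identify the bands independently. When 1 mM ITP and 4 mM GMP replace GTP, both are absent. Using 7-deaza-GTP in place of ITP suppresses only the slower. Disregard products that remain with ITP or migrate with a marker of untranscribed, G4-folded DNA. Quench with about 0.08% SDS and 10 mM EDTA, load, and image the DNA label directly. The yield is the sum of the two bands divided by all DNA signal in the undigested lane.

Longer digestion at 37 °C can be complete, and experience differs between laboratories, so check each template and enzyme against an untreated sample. Use digestible signal when both bands clear, and the undigested lane whenever they do not.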